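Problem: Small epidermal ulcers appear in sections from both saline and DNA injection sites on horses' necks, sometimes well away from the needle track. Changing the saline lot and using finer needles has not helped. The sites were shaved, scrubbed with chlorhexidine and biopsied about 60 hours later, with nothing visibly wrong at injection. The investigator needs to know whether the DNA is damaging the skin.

Likely cause: Horse skin can remain microscopically ulcerated and inflamed for days after shaving and scrubbing, while looking normal. The injury can occur anywhere in the prepared patch, so new needles or saline will not remove it.

Check: Take one biopsy from identically prepared skin that was never injected and another from untouched skin, keeping the same timing. Have these read blind alongside the injection sites, with separate grades for the epidermis and each dermal layer. Preparation is implicated if all prepared sites have similar ulcers and untouched skin is spared. Lymphocyte-rich perivascular infiltrates fit this explanation.

Existing data: Record the lesions as background, and hold the DNA responsible only for any excess within the same horse. Do not clear it because the sites look alike, as ulcerated controls can disguise epidermal harm.

Prevention: Try gentle clipping before injection, and delay shaving until you are about to biopsy. Test this on a few sites first. Its benefit is unconfirmed, and the separate contributions of blade and antiseptic are unknown.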